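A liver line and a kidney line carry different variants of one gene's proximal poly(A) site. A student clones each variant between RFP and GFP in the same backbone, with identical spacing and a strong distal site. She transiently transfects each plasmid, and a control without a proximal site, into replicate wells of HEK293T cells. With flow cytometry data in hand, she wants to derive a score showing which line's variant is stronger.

Although the variants came from two lines, both are measured in HEK293T cells. Transient reporters can mask differences when the host lines themselves are being compared, and piggyBac integration is then warranted. Here only the site changes, so the transient data will serve.

Let P be the abundance of proximally cleaved transcripts and D that of distally cleaved ones. Both encode RFP, but only the distal form encodes GFP. If a and b are the fluorescence yields per transcript, then RFP = a(P + D) and GFP = bD. Dividing gives RFP/GFP = (a/b)/f, where f = D/(P + D) is the long-isoform fraction.

The control has f = 1, so its ratio supplies a/b. Taking logarithms and subtracting gives:

S = log2(RFP/GFP) of the variant − log2(RFP/GFP) of the control = −log2(f).

She should compute S from medians of RFP-positive cells, treating independent transfections as replicates. Because isoforms can differ in stability and translation, S is best used for ranking. The variant with the reproducibly higher S is the stronger site.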